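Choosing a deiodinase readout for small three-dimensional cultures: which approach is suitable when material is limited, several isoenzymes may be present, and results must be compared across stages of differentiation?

I would incubate intact cultures with stable-isotope-labeled hormone and measure the products in the medium by LC-MS/MS, but compare D2 across stages in sonicates. Medium sampling separates new products from hormone already present and leaves the tissue available for normalization. However, young cerebral organoids rich in neural precursors can have active D2 yet release no detectable T3, possibly because the cells retain it. When release begins is unknown, so check any negative against a sonicate.

Start with three to five organoids, or more small spheroids, in 100 to 200 µL containing 10 nM carbon-13-labeled T4. Pilot 6, 24 and 48 hours, then choose a time when product formation is linear and less than about 20% of the substrate is consumed. T3 formation reports outer-ring deiodination by D1 or D2, while reverse T3 mainly reports D3. Parallel wells given labeled T3 provide a clearer D3 readout through 3,3'-T2 formation. Confirm detection limits first, and ensure that the internal standards differ in mass from your labeled products.

Use the same defined assay medium at every stage, because changes in albumin or serum alter free hormone, and standard B-27 contains T3. Include cell-free blanks and at least three independent differentiations, normalize to DNA, and analyze the stages together. Record culture diameter too, since substrate penetration changes with size.

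This measures net metabolism, including transport, so other approaches sometimes fit better:

- Radioiodide release from sonicates measures D2 capacity even when activity is low or T3 stays in the cells. Use about 1 nM T4, 20 mM fresh DTT and 1 mM PTU to inhibit D1, with 100 nM T4 controls to saturate D2.
- Radio-HPLC suits sensitive measurement of several products, particularly D3 activity using labeled T3, although it detects only products that retain the label. For D2, give sonicates labeled T4 plus 10 nM unlabeled T3 to protect the product from D3, and extract the whole reaction.
- Colorimetric iodide release is economical for abundant or recombinant enzyme, but is usually too insensitive for small cultures.

Confirm isoenzyme assignments in pooled sonicates at key stages, supported by DIO1, DIO2 and DIO3 qPCR. Low T3 production alone does not establish low D2 activity, because D3 can remove T3 as quickly as it forms.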